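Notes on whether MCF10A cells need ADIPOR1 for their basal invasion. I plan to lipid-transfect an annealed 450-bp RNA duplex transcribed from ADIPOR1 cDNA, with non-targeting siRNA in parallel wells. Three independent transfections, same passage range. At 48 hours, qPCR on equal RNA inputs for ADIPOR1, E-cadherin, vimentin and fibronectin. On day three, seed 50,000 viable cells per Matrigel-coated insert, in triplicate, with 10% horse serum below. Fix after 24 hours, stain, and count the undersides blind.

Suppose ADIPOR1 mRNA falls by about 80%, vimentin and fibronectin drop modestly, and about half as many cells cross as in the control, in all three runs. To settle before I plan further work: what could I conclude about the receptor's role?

Mammalian cells treat double-stranded RNA longer than roughly 30 bp as a sign of viral infection. A transfected 450-bp duplex can activate PKR, OAS/RNase L and sensors such as RIG-I and TLR3, slowing translation, degrading RNA and inducing interferon and often apoptosis. Epithelial cells like MCF10A should respond, and a short control siRNA will largely escape this.

Could the invasion effect be off-target, then? It easily could, and the antiviral response matters far more here than stray sequence matches. It affects only the treated wells and could by itself halve invasion and lower vimentin and fibronectin. Seeding equal viable numbers won't help if those cells are stalled or die on the insert. Even the 80% fall may be partly nonspecific, and three runs would simply reproduce the confound.

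I could conclude nothing about ADIPOR1's role. I'll switch to two or three independent 21-nt siRNAs with a matched control, confirm that IFIT1 stays near baseline, and test for rescue with siRNA-resistant ADIPOR1 if invasion still falls.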